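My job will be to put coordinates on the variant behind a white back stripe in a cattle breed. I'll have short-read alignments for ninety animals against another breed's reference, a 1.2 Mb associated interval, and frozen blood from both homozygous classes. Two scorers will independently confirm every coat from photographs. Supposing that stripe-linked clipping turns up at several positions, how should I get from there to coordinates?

Mislabelled coats would be the obvious fear, but the double scoring covers that.

What bothers me more is that I'll see these genomes only through their resemblance to a different one. Anything they have that it lacks must either go unplaced or borrow a position from something similar, and a borrowed position can look perfectly precise.

If the stripe haplotype includes an extra segment edged with a common repeat, its reads could gather on other copies. By connecting the piles, I'd turn one modest insertion into a sprawling rearrangement.

So I can't equate a sharp, stripe-linked pile with a breakpoint. I'll search the aligned and clipped portions against the genome for shared repeats and missing sequence, then test every site directly. That means long-range PCR from clean flanks in both sets of homozygotes, with generous extension, followed by long-read sequencing. I'll correct the new allele with short reads, patch it into the reference, and adjust the joins until carrier reads cross unclipped. Then I'll remap all ninety and revisit each original position, handing over coordinates once no pile is left unexplained.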